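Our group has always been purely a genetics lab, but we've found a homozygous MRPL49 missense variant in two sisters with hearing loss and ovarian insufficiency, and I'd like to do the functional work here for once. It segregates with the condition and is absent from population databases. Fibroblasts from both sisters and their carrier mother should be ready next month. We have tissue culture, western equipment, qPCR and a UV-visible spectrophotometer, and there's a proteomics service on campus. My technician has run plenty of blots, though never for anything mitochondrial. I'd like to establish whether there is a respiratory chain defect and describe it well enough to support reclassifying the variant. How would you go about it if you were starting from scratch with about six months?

I'd build the study around quantitative proteomics and a rescue experiment. Biallelic MRPL49 variants can cause this phenotype, and proteomics can reveal large mitoribosomal subunit loss even when the respiratory defect in fibroblasts is mild.

- In month one, bank cells, test for mycoplasma and obtain three to five passage-matched controls besides the mother. Supplement medium with 1 mM pyruvate and 50 µg/mL uridine, and arrange lentiviral approval.
- In months two and three, submit three independent cultures per line for DIA proteomics. Expect reduced large subunit proteins and complexes I and IV, with the small subunit relatively spared.
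- Meanwhile, blot 20 µg of lysate for MRPL49, NDUFB8, MT-CO2, COX4, SDHA and VDAC1 beside a control dilution series. Probe COX4 separately, as it runs near NDUFB8. Warm samples at 37 °C, since boiling aggregates hydrophobic subunits. Measure the 16S to 12S rRNA ratio by RT-qPCR after DNase treatment.
- By month four, assay complex IV at 550 nm against citrate synthase at 412 nm. MT-CO2 can stay normal in such fibroblasts while COX4 and activity fall, so a normal band neither clears complex IV nor counts against the variant. Send complex I to a diagnostic laboratory, as it is difficult in fibroblasts.
- Use the remaining time to compare wild-type MRPL49, variant and empty vector, repeating your clearest assays.

Rescue is what ties the defect to the gene. Agree the controls with your classifying laboratory now, because patient cell results may count towards PP4 rather than PS3.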